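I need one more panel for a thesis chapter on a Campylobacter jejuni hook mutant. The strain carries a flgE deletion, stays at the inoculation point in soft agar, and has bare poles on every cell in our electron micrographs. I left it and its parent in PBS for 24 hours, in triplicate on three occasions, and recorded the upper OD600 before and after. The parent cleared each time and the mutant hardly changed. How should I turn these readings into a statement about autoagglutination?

These readings arise because flagella help cells stick together, and the resulting clumps sink out of the layer you sample. Cells without flagella mostly remain there and keep it turbid.

The choice of liquid becomes a concern when a mutant retains some flagella. It may then clump well enough to match its parent in PBS or plain Mueller-Hinton broth, and a 24-hour reading in that broth with 0.002% Tween-20 is worth trying. Your micrographs show complete loss, for which PBS is generally adequate. You can analyse the data you have.

For each tube, subtract the final OD from the initial OD, divide by the initial OD, and multiply by 100. Average the triplicates within each occasion, then plot the three independent values for each strain. Report the mean difference between strains with a confidence interval, pairing by occasion.

State that the mutant is strongly deficient in autoagglutination, and give the buffer, temperature and time in the legend. As usual, attributing the phenotype specifically to the deletion calls for complementation.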